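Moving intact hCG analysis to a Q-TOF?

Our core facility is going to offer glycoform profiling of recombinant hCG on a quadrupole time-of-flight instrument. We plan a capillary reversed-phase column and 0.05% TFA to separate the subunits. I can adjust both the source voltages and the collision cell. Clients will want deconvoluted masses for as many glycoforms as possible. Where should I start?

Watch for TFA adducts, which split the signal. On an Exactive Plus, minimum-energy All Ion Fragmentation cuts hCG's alpha adduct-to-parent ratio about tenfold, while diluting or blending TFA leaves adducts and in-source dissociation can fail. That gain isn't established on Q-TOFs. With column and source fixed, compare no dissociation, in-source dissociation and minimum-energy collision-cell activation without precursor selection. If adducts matter, use whichever best improves parent signal and adduct ratio without shifting towards fewer sialic acids. Should they still interfere, and you can spare resolution, test collision-cell activation with 0.05% difluoroacetic acid replacing TFA.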